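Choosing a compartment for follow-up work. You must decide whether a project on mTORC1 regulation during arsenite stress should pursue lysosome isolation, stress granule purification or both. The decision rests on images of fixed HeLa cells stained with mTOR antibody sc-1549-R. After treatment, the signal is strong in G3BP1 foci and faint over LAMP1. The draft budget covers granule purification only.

The mTOR pool visible in an image depends on the antibody used. Santa Cruz sc-1549-R reveals granule mTOR, whereas Cell Signaling 7C10 reveals lysosomal mTOR that persists after arsenite. Your images therefore cannot justify dropping lysosomes.

Before committing the budget, do the following.

1. Prepare matched coverslips from control and treated cultures. Stain one of each with 7C10 plus LAMP1, and another with sc-1549-R plus G3BP1. Keep these two rabbit antibodies apart.
2. Score each antibody's enrichment in its marker mask over neighboring cytoplasm. Do not rank the compartments by which antibody looks brighter.
3. Stain additional coverslips for Raptor. Expect it to shift from lysosomes to granules, so lysosomal mTOR need not represent intact mTORC1.
4. Confirm that mTOR knockdown reduces both signals, particularly the granule staining. Evidence for the selectivity is qualitative, and cross-reactivity remains possible.

If both pools hold up, fund both preparations to follow mTOR itself. For a project confined to mTORC1, let Raptor guide the priority, and test complex integrity biochemically.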